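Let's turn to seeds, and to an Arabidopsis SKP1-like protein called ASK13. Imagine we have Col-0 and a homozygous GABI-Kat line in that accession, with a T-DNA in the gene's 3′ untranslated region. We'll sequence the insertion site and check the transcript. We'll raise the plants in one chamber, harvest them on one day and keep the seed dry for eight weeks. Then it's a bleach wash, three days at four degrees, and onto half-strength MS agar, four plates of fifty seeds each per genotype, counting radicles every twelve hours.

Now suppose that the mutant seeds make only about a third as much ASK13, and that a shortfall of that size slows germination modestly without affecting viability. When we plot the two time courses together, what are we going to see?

We might first wonder whether an insertion outside the coding sequence does anything at all, since a T-DNA in a 3′ untranslated region can leave a gene working normally. Here, though, we are checking the transcript and taking ASK13 to be down to a third, which is enough to slow germination. The seed lots also share a growth chamber, harvest date and storage time, so we have little reason to expect their histories to hide the difference.

Eight weeks of dry storage and three days of cold will remove most of the shallow dormancy of Col-0, so each batch should germinate fairly synchronously. Under ordinary warm, lit conditions, we can expect most wild-type radicles to appear roughly one to two days after the plates leave the cold. That is the steep part of the curve, where even a delay of several hours gives a sizeable gap in percentage germination. Our twelve-hour counts will time the delay only coarsely, but with two hundred seeds per genotype we should catch it at one or two readings. Because the mutant seeds are just as viable, the stragglers will then catch up.

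We will see two S-shaped curves, with the mutant's shifted modestly to the right. It will trail Col-0 during the rise, reach 50% germination somewhat later, and level off at the same plateau, close to 100%, within about three or four days.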